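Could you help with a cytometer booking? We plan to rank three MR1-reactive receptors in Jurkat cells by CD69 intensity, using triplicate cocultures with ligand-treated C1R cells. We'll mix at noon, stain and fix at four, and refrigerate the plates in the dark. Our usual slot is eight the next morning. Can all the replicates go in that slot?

Your measurement comes twenty hours after the trigger, and a long wait can erase an early contrast if the process keeps running. In manganese MRI of mouse brain, some regions brighten within hours and dim by the next day, probably because clearance overtakes supply. In an overnight Jurkat coculture, a weaker receptor can likewise lose its distinctiveness, by catching up as CD69 approaches a plateau.

Catching up, however, requires living cells that are still making protein. Yours will be fixed at four hours, so the morning's data will describe the previous afternoon, an appropriate time for ranking receptors.

Keep your usual slot and acquire all the replicates together. Gate out the C1R cells, and compare CD69 intensity and percentage positive as you normally would.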